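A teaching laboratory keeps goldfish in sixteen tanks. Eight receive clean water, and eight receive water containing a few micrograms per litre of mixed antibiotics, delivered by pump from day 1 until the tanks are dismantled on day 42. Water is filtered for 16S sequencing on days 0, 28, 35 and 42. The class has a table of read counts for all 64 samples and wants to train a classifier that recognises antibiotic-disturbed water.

Labels taken from a dosing record can mislead at two stages of such an experiment. Once clean water replaces the drugs, the shift in the water community can fade within a week, even while fish skin remains altered. Early in a low-dose exposure, the shift may need about two weeks to become clear. Samples from either stage may look like controls despite having been exposed.

Here the pumps run until the last day, and the first exposed sample is taken after four weeks. Every exposed sample comes from established, continuing treatment, so the ordinary labelling by treatment is appropriate.

1. Label the 24 samples from dosed tanks on days 28, 35 and 42 as disturbed. Label the 16 baseline samples and the 24 later control samples as undisturbed.
2. Remove poor libraries, subsample the rest to equal read depth, and convert the counts to relative abundances.
3. Divide the tanks into four folds, each containing two dosed tanks and two controls. Keep all dates from a tank together, because otherwise the model can score well by recognising individual tanks.
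4. Hold out one fold. In the remaining tanks, make the routine check for a treatment effect by calculating Bray–Curtis dissimilarities and running PERMANOVA within each date. Report R², the treatment sum of squares divided by the total, beside the p value. With twelve tanks, chance alone gives an average R² of 1/11.
5. Fit a classifier, such as a random forest, performing all taxon selection and tuning within the training tanks.
6. Predict the held-out samples, repeat for each fold, and report sensitivity and the false alarm rate. Check that control scores stay low on later dates, since untreated tanks also drift.

All three exposure dates can serve as positives, and no additional class is needed. The resulting accuracy describes the detection of sustained exposure under these husbandry conditions.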